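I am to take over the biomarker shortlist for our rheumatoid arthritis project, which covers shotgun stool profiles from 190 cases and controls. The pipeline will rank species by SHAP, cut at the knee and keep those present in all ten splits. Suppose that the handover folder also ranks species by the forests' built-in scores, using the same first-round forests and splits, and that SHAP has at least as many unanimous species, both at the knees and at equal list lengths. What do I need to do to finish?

My first thought is that this is the sort of pipeline where the ranking metric can matter. In gut shotgun cohorts of this size, knee cuts followed by a demand for unanimity leave SHAP with a thinner list than Gini importance, sometimes an empty one, with no telltale fall in AUC. Starting fresh, I would use Gini and then verify its advantage locally, since labs don't all get the same answer.

But the built-in scores are Gini importances, so the folder holds exactly that verification. The forests and splits are shared, which makes the comparison fair. SHAP loses nothing at its own knee, and the equal-length counts show that it isn't just benefiting from a more generous cut. Switching would solve no problem in these data.

That leaves the routine work. I'll average absolute SHAP values over 20 forests per split, prune for up to five rounds and pick the round with the best median AUC, setting it beside the unpruned figure. I'll report the species selected ten times, at least eight times and at least once. I'm keeping SHAP.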